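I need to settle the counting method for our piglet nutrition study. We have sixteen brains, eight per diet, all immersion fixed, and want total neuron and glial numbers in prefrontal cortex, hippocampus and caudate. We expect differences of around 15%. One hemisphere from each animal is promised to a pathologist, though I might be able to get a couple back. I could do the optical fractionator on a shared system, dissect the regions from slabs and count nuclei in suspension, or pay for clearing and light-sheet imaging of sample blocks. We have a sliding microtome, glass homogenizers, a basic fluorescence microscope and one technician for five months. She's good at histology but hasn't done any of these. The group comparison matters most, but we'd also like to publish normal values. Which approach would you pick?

I'd count nuclei in suspension (the isotropic fractionator). Your 48 samples should fit into five months, including training, whereas stereology would be tight and cleared blocks give only densities.

Use the same side throughout, match fixation times and dissect blind to fixed landmarks, especially for prefrontal cortex. Keep the slabs thick and pool each region's pieces, since cutting and handling many small fragments can lower absolute totals. Grind in 40 mM sodium citrate with 1% Triton, count DAPI nuclei in a hemocytometer, and score at least 500 for NeuN after antigen retrieval. Practise on spare pig tissue first, aiming for counting error below 5%, since eight per group gives about 80% power only if total variation is around 10%.

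Report values per hemisphere, calling NeuN-negative cells non-neuronal because they include endothelium. If two hemispheres come back, use the optical fractionator to cross-check your normal values. Choose it throughout only if hippocampal subfields matter.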